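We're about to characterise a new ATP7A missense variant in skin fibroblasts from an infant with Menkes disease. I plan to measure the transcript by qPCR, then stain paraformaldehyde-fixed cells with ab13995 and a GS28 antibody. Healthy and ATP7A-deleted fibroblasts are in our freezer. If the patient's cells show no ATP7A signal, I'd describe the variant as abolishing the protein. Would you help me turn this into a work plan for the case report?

Put a Western blot between the staining and that conclusion. Missense fibroblasts can look empty under the microscope and still give a normal band, as roughly a third of unstained lines do. A normal qPCR result won't tell you whether protein is there.

Thaw both control lines and run them alongside the patient's cells, at 25 µg of lysate per lane. Probe with ab13995 (1:1,000) and anti-GAPDH (1:5,000) overnight at 4 °C. Then let the band direct the work.

If it is weak or absent, take your mRNA measurement and also sequence RT-PCR products spanning the variant's exon in patient and healthy cells. An apparent missense change can cause exon skipping without reducing total transcript. Should amount and splicing both be normal, compare cultures at 30 °C and 37 °C. More protein in the cooler culture supports instability.

If the band is normal, you have excluded protein loss. Write "protein present, location unresolved" in the report, and try fractionation or surface labelling first to locate it before proposing a particular trafficking defect.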